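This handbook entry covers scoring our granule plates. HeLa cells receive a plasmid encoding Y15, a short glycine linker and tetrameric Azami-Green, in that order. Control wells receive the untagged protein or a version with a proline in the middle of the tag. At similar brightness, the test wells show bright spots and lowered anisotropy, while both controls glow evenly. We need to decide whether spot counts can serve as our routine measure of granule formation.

Y15 sits at the N-terminus of a tetramer here. Assembly can falter when the tag ends the protein, and monomeric cargo can cluster without visible spots. Neither condition applies, so score the plates as usual.

1. Select cells within one brightness range, because expression affects assembly.
2. Apply one spot threshold to every well, so that counts are comparable.
3. Report the fraction of cells with spots beside both controls, because they show whether granules depend on an intact tag.
4. Keep the current plasmid, because imaging and anisotropy agree that it assembles.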